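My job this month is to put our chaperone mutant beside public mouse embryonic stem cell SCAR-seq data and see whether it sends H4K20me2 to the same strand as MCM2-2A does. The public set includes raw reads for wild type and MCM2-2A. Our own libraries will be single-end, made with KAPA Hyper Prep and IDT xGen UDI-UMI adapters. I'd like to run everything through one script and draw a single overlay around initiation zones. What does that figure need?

I should set the sign separately for each workflow, using a known bias, before overlaying anything. Libraries made our way appear to read out the complement of the nascent strand. If ours do and the public ones don't, a shared script could make two mutants with the same bias look like opposites. Flat wild types and matching replicates wouldn't warn me, and comparing our mutant with fork direction won't help when its preference is the very thing I'm asking about.

First, I'll group the samples by adapters, kit, read layout and processing.

Second, I need H4K20me2 from MCM2-2A mouse embryonic stem cells prepared at our own bench, exactly like our mutant. The downloaded MCM2-2A reads can orient the public samples made with them, but they never passed through our library preparation.

Third, I'll start from raw reads and search the script for any existing negation or exchange of strand labels. With corrections off, I'll calculate (F − R)/(F + R), where F and R are the forward and reverse mapped-read signals.

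Fourth, I'll plot each group's control around initiation zones. This mark strongly favours the leading strand in MCM2-2A, so I want negative values on the left and positive values on the right. Any group showing that keeps the usual formula.

Fifth, if a control is mirrored, as I'm planning for ours to be, I'll first try multiplying that group's scores by −1. This gives (R − F)/(R + F), which is already the corrected score, so the plotting code must not negate it again. I won't apply it across the board, since it would reverse the conclusion for any group without a swap.

Finally, I'll redraw the controls with the finished figure code and record each group's formula in the sample sheet. When both MCM2-2A curves read as leading, I'll add our mutant and call its strand.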